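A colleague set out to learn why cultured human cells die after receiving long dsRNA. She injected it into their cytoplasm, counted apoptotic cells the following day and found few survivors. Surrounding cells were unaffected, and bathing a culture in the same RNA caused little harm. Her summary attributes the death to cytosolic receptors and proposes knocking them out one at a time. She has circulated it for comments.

A pathway can be needed for full killing while killing almost nothing by itself. In HeLa cells, endosomal signalling through TRIF is tolerated because cFLIP inhibits caspase 8. That protein needs constant replacement, so when PKR shuts down translation, the same signal becomes fatal. Her bathed culture did not test this condition, and the surrounding cells speak only to leakage. Four additions would locate the sensing.

First, and most importantly, she should inject wild-type cells beside PKR, TRIF, PKR/TRIF and MAVS knockouts. Each cell needs watching from 3 through 24 hours, since slower death may look unchanged by the next day. In HeLa, MAVS is dispensable, TRIF removal gives some protection, and the double deletion gives complete protection.

Second, she should inhibit endosomal acidification despite using a needle. Parallel dishes get 20 µM chloroquine or 20 mM ammonium chloride for six hours beforehand. Staining granules for G3BP1 and TIAR checks that the drugs have not simply prevented PKR activation.

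Third, she should rebuild the response from its parts. Adding 5 µg/ml poly I:C to the medium should send IRF-3 into nuclei without producing granules. Adding 10 nM coumermycin switches on gyrase B–PKR in a PKR-null background, with a kinase-dead version as the control. Higher doses will show whether incomplete killing is a true ceiling. She should then supply both stimuli. Independent action predicts a surviving fraction equal to the two separate fractions multiplied. Anything lower suggests synergy and should require TRIF.

Fourth, she should probe blots for long and short cFLIP and cleaved caspase 8. Lowering cFLIP by knockdown or cycloheximide should sensitise bathed cells, and raising it should blunt the combined treatment.

Her summary should currently say just that cytoplasmic delivery triggered apoptosis. Other lines may differ from HeLa, TLR3's role needs its own knockout, and how injected RNA would enter endosomes is unresolved.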